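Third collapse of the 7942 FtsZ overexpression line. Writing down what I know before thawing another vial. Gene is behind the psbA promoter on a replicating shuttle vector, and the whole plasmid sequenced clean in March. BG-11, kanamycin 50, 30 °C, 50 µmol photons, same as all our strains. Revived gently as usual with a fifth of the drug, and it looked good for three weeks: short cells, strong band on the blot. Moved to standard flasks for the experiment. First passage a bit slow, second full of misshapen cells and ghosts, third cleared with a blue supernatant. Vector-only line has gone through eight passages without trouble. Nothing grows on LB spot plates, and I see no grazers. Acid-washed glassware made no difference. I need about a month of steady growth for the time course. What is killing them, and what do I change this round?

My best bet is FtsZ toxicity, brought on by going from kanamycin 10 at revival to 50 in the flasks. Stronger selection may favor more plasmid copies, pushing FtsZ from extra divisions into failed division and lysis. The blue is released phycocyanin, and the healthy vector control points to the insert. More light per cell after dilution could also boost the psbA promoter.

This round I will make these changes:

- I'll revive at kanamycin 10 and freeze fresh vials early. Lysis can take several passages to appear, so even 10 may not last. I'll also carry lines at 5 and 2.5, with plasmid-free cells to check that those doses still select.
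- I'll split the revived culture between kanamycin 10 and 50, each at 20 and 50 µmol photons. Collapse that follows the drug implicates selection, while collapse that follows light implicates expression or growth rate.
- At each passage I'll check cell shape and supernatant color, and save pellets for an FtsZ blot and plasmid qPCR. Rising levels would support overdose. Falling levels would suggest plasmid loss at low drug, followed by killing at 50, which I can check by plating with and without kanamycin.
- I'll run the time course under revival conditions, at a dose that keeps the plasmid and elevated FtsZ through several passages without lysis, with a vector control at the same dose, modest dilutions and a backup started a week later.

If every condition collapses, I'll use staggered revivals for now and move ftsZ to a neutral site under a theophylline riboswitch. That cloning is worth starting today.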